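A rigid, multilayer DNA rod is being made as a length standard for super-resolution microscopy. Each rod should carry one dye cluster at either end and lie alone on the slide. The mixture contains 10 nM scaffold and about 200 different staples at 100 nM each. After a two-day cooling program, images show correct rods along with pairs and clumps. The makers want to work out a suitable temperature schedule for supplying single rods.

Measure when folding happens, and end the warm incubation once it is done. Light scattering provides this measurement because, for small particles, intensity scales approximately as I ∝ ΣnM², where n is number concentration and M is particle mass.

Each staple has about 1/200 of the scaffold's mass, so free staples together scatter only about 10 × 200/200², or 5%, as much as the scaffold. Folding roughly doubles M, giving up to fourfold intensity, though less for extended objects. A rise therefore marks folding, and a plateau marks its completion at that temperature.

Accordingly, denature at 67 °C and record scattering near 350 nm while cooling 1 °C every 30 minutes. Large rises define the window, which may lie above 60 °C. Plateau times define the dwells, often totalling 1–4 hours. The rest of a two-day ramp adds little folding and probably lets rods associate.

The resulting program is 15 minutes at 67 °C, those dwells, and quick cooling to 4 °C. Clumping also raises M, and some designs may need longer, so confirm monomers by gel and imaging.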